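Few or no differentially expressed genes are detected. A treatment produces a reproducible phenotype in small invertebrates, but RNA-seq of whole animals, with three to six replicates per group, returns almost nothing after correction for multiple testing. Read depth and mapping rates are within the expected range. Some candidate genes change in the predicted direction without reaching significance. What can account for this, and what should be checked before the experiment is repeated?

The likeliest explanation is too little power, with a modest response hidden by variation between replicates. Whole animals differ in developmental stage, moult stage, sex, reproductive state and feeding, and these can outweigh the treatment. Next comes dilution: a fourfold rise in a tissue that supplies 5% of a gene's transcripts appears as only 1.15-fold overall. Sampling may also have missed the response, which often precedes the phenotype. A mainly post-transcriptional mechanism is possible, but this result does not establish one.

Start with the existing data. Confirm sample identities, then inspect a PCA for outliers and grouping by batch, brood or vessel. Loadings dominated by cuticle or yolk genes suggest staging differences. In juvenile Daphnia, even broods of the same age and instar can differ in moult phase, so overlay the premoult markers chitin synthase 1 (kkv) and neverland1 (nvd1). Plot the raw p-values too. A peak near zero suggests real but underpowered signal, a flat histogram means little detectable effect, and a hump or rise towards one suggests unmodelled variation or a poorly fitting model.

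Refit in DESeq2 or edgeR with low counts filtered and known batches included, or with one or two factors from sva or RUVSeq. If moult markers split the samples, compare within sub-stages where both treatments are replicated, with a marker score as a covariate. Then run a gene set test on the full ranked list, which can reveal small coordinated shifts. Candidates chosen in advance can be tested as a set.

Before sequencing again, run qPCR on a few candidates over a time course, for example at 6, 24 and 48 hours, in both whole animals and the likely target tissue. An earlier peak implicates timing, a stronger response in the tissue implicates dilution, and a small, noisy shift throughout calls for more replication.

Use the observed dispersions to size the repeat. Eight to twelve replicates per group, each a pool of ten or more tightly staged animals from an independent vessel, is a reasonable starting point and will help more than extra depth. For Daphnia, use one brood per pool, since mixing broods hides phase differences. Balance processing across treatments, and confirm the phenotype in animals from the same vessels. If that design still finds nothing, move to protein, metabolite or physiological measurements.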